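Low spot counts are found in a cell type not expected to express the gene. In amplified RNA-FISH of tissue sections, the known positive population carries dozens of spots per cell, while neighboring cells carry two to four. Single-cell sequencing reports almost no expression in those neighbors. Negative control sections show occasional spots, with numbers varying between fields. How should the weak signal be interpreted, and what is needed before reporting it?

Treat the two to four spots as unconfirmed. Beside strongly positive cells, the likeliest explanation is real transcripts assigned to the wrong cell, with some assay background. Low expression remains possible because single-cell sequencing misses rare transcripts, although near absence across many pooled cells counts against it.

I would test the explanations in this order:

1. Spots belong to adjacent positive cells. Boundaries expanded from nuclei readily capture processes and overlying cytoplasm. The quickest check is to plot counts against distance from the nearest positive cell, where a fall to background suggests spillover. Inspect z-stacks, shrink the masks and add a membrane stain, since local induction could give the same gradient.

2. Spots are assay background. Variable controls need a measured distribution, so sample ten or more matched fields per specimen with identical imaging and detection settings. Compare the same cell type, allowing for area. Use an irrelevant probe such as dapB, because omitting probes misses nonspecific probe binding, and exclude dots that also appear in an empty channel.

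3. Probes detect another transcript. Check for related genes expressed in those neighbors and redesign any matching probes. Knockout tissue is the strongest control, if available.

4. Expression is real but low. Spots should then persist well inside the cells, exceed matched controls and reproduce with an independent probe set. Nuclear transcription sites detected with intronic probes would be particularly persuasive.

Before reporting expression, I would want an excess over background in at least three biological replicates, analyzed per specimen, that survives conservative segmentation with a cell identity marker. I would also want two nonoverlapping probe sets in different colors to label the same spots, using the positive population to establish achievable colocalization. RT-qPCR on sorted cells is a fallback, provided you check for contaminating positive cells.

Without that evidence, show the counts alongside the controls and state that the signal could not be distinguished from background or spillover. Avoid calling the cells definitively negative.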